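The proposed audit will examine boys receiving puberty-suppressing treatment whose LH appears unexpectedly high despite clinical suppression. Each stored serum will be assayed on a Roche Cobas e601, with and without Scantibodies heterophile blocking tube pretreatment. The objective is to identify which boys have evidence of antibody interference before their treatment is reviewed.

The analysis will use conventional paired comparisons. Large false increases from these tubes affect LH on the Beckman DxI 800, but the e601 specified here does not show them, so no additional platform is required for that purpose. For each boy, percentage change will be calculated as 100 × (treated − untreated) / untreated and compared with a prespecified limit based on assay imprecision. Unchanged results will be recorded as not demonstrating interference, which remains possible. Decreases exceeding the limit will be classified as probable interference and referred to the treating endocrinologist.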